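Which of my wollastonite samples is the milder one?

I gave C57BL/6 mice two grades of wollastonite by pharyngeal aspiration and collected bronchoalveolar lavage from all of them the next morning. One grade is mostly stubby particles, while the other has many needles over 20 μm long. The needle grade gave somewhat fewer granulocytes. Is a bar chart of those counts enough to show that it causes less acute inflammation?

Your lower count comes from long mineral fibres, which can congest lung tissue and possibly stop cells washing out. The worse sample can then appear milder. Evidence for such reversals is limited, so check directly.

Repeat the dosing, with vehicle controls, and fix unlavaged lungs after the same interval. Score coded, stained sections of every lobe for infiltrates, early granulomas and interstitial thickening. Plot these beside your counts. If they agree, report that order. If the needles cause severe lesions, call the comparison unresolved and drop the claim that they are milder.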